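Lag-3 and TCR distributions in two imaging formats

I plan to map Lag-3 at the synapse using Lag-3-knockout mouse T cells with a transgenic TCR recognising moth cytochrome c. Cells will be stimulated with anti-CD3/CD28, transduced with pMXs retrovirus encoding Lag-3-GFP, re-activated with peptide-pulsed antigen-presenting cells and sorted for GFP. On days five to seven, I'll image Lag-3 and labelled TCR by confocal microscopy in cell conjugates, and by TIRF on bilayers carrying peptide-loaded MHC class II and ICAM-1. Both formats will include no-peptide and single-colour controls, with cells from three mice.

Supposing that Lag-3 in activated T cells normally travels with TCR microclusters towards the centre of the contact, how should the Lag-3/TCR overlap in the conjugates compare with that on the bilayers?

Let's draw the two contacts side by side. In each, we have the same T cell meeting peptide-loaded MHC class II and ICAM-1. Class II engages both the TCR and Lag-3, and both surfaces let ligands move laterally. So we have the ingredients for joint clustering and inward transport in either format.

We might worry that retroviral expression gives an unnatural amount of Lag-3-GFP. A large excess could saturate its binding sites and add diffuse fluorescence. To overturn our comparison, though, it would have to bury the clusters or redirect Lag-3 in just one format. We are using the same sorted cells in both, there is no endogenous Lag-3 competing, and activated T cells normally express it well. We should therefore expect expression to affect contrast more than location, which we can check by comparing dim and bright cells.

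Next, we should consider what each microscope sees. TIRF samples roughly the first 100 to 200 nanometres above the glass, whereas confocal imaging usually views the contact side-on and blurs its face along the optical axis. Lag-3 also occupies intracellular vesicles that can gather behind the synapse, and confocal will include some of these. That could shift an overlap coefficient appreciably, but it won't remove shared accumulation at the interface if we restrict our analysis to that region.

So we should expect the formats to agree qualitatively, with peptide-dependent Lag-3/TCR overlap in both. On bilayers, we should see shared peripheral microclusters in the first minutes, followed by central accumulation over roughly five to fifteen minutes. In conjugates, we should see both enriched at the interface and towards its centre, with individual microclusters less well resolved. We should compare matched times after contact, each against its no-peptide control, without expecting identical coefficients.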